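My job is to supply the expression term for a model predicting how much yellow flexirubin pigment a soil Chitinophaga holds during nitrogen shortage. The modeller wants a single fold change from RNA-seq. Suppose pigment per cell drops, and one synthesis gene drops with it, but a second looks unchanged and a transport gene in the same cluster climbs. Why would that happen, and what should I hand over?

That pattern does occur in the microcystin cluster of one nitrogen-deprived Microcystis strain, though that doesn't tell me how Chitinophaga behaves. Its cause is unsettled. The messages might really differ, through promoters inside the cluster, early termination or unequal decay. Or they might all fall, with antisense RNA padding some unstranded counts and small declines escaping detection. None of these ideas has been tested.

For the model, the danger is that my choice of gene would set the sign of the term. The flat gene would imply that the pathway ignores nitrogen, and the transporter would imply that it speeds up.

So I need strand-specific counts for each cluster gene, from three starved and three fed cultures. I'll collect RNA, pigment per cell and a starvation indicator together at a fixed hour daily, continuing after refeeding, since transcripts can stay low once product is back. Whether fewer samples would serve is an open question.

I will hand over all the gene trajectories beside the pigment curve, and agree to a single term only if one gene demonstrably follows both the others and the pigment.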